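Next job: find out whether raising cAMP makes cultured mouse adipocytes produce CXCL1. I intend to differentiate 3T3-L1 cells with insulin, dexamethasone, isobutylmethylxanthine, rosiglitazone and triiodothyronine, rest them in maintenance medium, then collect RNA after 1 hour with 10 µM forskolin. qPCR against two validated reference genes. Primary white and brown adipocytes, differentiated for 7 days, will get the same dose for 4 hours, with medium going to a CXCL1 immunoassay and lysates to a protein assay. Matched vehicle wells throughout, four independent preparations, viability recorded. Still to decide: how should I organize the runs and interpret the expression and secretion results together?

Let's start with what forskolin needs from a cell. Its use was established in membranes and cells with responsive adenylyl cyclase and intact downstream signaling. Adipocytes have both, as their cAMP-driven lipolysis shows, so 10 µM is a sensible dose.

We might worry that bypassing receptors gives a response that a hormone wouldn't. That would matter for a claim about sympathetic stimulation, but we're asking whether raising cAMP is sufficient, and direct cyclase activation suits that question. Off-target action is a less likely explanation at this dose, and inactive 1,9-dideoxyforskolin can check it if we want.

Could the differentiation cocktail interfere? Isobutylmethylxanthine raises cAMP and dexamethasone suppresses chemokine expression, so either could blunt the contrast. They would have to persist through the rest period, though, and a few days in maintenance medium should largely remove that concern. We should give the primary cells a comparable washout.

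So we can go ahead. We run each of the four preparations as its own block, with forskolin and vehicle on the same plate, similar differentiation, and identical medium changes. We collect 3T3-L1 RNA at 1 hour and analyze paired ΔCt values against both reference genes. For the primary cells, we start with equal volumes of fresh medium, collect at 4 hours, clear it, and normalize CXCL1 to lysate protein, comparing white and brown cultures each with their own vehicle.

If both readouts rise with viability intact, we conclude that raising cAMP increases Cxcl1 mRNA in 3T3-L1 adipocytes and CXCL1 release from primary adipocyte cultures. The timing suits RNA preceding protein. If they disagree, cell model and time are both possible reasons, so we shouldn't infer a secretion block. Taking RNA from spare primary wells at 1 hour would link the two measurements directly.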